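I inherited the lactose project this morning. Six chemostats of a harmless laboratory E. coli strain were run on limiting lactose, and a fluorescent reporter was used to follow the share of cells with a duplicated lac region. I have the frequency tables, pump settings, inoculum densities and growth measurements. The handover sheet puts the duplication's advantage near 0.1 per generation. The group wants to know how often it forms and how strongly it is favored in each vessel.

I should estimate both quantities with an explicit model of the chemostat. My reflex would be Wright–Fisher at the same effective population size, but near s = 0.1 I would expect a sound s, a rate about three to five times too high, and a credible region that misses the real value. The rate soaks up errors in sweep timing, so the curves would look fine. Competition assays would vouch only for s.

First I need a simulator holding the ancestor, duplication carriers and other beneficial mutants. Each grows at gᵢ = rᵢS/(S + k), where rᵢ is maximum growth rate, S is lactose concentration and k is the half-saturation constant. Densities follow dxᵢ/dt = xᵢ(gᵢ − D), and lactose follows dS/dt = D(S₀ − S) − Σxᵢgᵢ/Y, with dilution rate D, feed concentration S₀ and yield Y. One generation is ln(2)/D, and s = ln(2) × (r_variant/r_ancestor − 1).

I'll draw Poisson counts of divisions, washouts and mutations over short steps, starting at inoculation and setting generation zero where the experimenters did. Then I'll train a spline-flow neural posterior estimator on 10,000–100,000 runs from broad log-uniform priors, retraining on independent sets to check stability.

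Each vessel gets its own fit. If late rises and dips distort the early fit, I'll keep just the first sweep. I also need to vary the competing mutants' assumed rate and benefit.

Before anyone quotes a Wright–Fisher number, I'll fit both models to chemostat simulations with known parameters near my estimates, recording estimated-to-true rate ratios and interval coverage. I'll report the chemostat rate, or divide the simpler estimate by that ratio. Failing both, the stopgap near s = 0.1 is to divide the estimate by four, its lower limit by five and its upper limit by three, labeled approximate. Those factors have narrow support, so our bacterial cultures deserve their own calibration. Even my preferred rate will be model-dependent, without direct confirmation.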